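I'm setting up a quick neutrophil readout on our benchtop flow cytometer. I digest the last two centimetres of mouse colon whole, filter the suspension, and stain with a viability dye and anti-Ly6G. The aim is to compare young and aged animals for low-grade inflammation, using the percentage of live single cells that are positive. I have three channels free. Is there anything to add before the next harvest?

Yes, add EpCAM, CD45 and an independent neutrophil marker. Your digest includes distal colonocytes, which express Ly6G protein without inflammation. True neutrophils are scarce in healthy colon, so your percentage could largely track how much epithelium survives digestion. An isotype control or tighter gate cannot remove real expression.

1. Keep collecting the same segment, measured from the anus.
2. Gate live singlets, exclude EpCAM-positive events and retain CD45-positive cells. This exclusion matters most.
3. Within that gate, confirm neutrophils by intracellular neutrophil elastase. Myeloperoxidase is an alternative, but also marks some monocytes.
4. Report a value for each mouse, remembering that dissociation under-recovers neutrophils.

The protein evidence comes from frozen sections in a limited range of mice, so test your own clone and digestion first. Run healthy proximal, healthy distal and inflamed colon, and plot Ly6G against EpCAM. Any epithelial signal should be mainly distal, with little or none proximally. Do not dismiss double-positive events as doublets. Your final neutrophil gate should be almost empty in healthy young mice.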